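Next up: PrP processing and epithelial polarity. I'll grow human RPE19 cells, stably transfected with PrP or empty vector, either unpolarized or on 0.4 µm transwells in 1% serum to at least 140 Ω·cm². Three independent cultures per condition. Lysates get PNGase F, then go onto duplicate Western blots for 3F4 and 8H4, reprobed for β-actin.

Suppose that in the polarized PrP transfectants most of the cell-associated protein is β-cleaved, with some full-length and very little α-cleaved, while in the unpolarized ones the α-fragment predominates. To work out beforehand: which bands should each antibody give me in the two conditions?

Let's map the epitopes onto the cuts, assuming human PrP. 3F4 needs residues around 109–112, while 8H4 binds well into the C-terminal domain. β-cleavage near residue 90 leaves C2 carrying both epitopes. α-cleavage around 111 splits the 3F4 site, so C1 retains only 8H4 binding. The released N-terminal pieces mostly leave with the medium.

Could handling change that? PNGase F converts glycosylated asparagines to aspartate, but 8H4 still recognizes deglycosylated PrP, and we gain sharp bands. Trypsin harvesting could clip surface PrP, which we avoid by lysing in place with protease inhibitors. We might also wonder whether this line processes PrP as a living retina does, but that limits extrapolation without changing which fragments the antibodies recognize.

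So, in polarized transfectants, we expect both antibodies to show strong C2 at roughly 20 kDa and weaker full-length PrP at roughly 27 kDa, with 8H4 adding faint C1 at roughly 18 kDa. In unpolarized transfectants, 8H4 should show dominant C1 plus whatever full-length and C2 remain. 3F4 will show only those last two, so its lane may look weak despite plentiful PrP. Empty-vector lanes may show faint endogenous PrP with either antibody, and actin should run clear at about 42 kDa.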